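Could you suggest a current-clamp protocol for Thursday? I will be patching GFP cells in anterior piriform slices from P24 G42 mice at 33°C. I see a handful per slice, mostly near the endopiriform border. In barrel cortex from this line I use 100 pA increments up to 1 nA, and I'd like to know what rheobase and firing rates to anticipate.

Prepare for high-resistance, adapting neurons. So few cells, lying so deep, warn that the line marks a different type here than in barrel cortex. Anticipate about 450 MΩ, a 70 pA rheobase, 1 ms spikes and a 70 Hz ceiling. Your first step could already exceed threshold, so use 5–10 pA increments; 10 pA gives about 4.5 mV. These estimates are provisional. Patch green neocortical cells in the same slices to check your technique, and compare with piriform PV-Cre cells before calling yours parvalbumin interneurons.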